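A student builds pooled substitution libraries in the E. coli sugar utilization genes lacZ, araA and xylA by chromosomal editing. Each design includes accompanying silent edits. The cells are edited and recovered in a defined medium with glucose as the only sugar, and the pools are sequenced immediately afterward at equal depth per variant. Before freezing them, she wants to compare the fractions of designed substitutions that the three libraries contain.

Use the existing reads, and divide the substitutions detected by the substitutions designed for each gene.

Question 1. When would counting so soon after recovery be misleading?

Answer. It misleads when presence is used to measure tolerance in essential genes. Defective variants can outlast recovery and disappear at gene-specific rates, inflating the fractions unevenly. Such libraries need about 15 further generations, or more, to reach a common point where dropout has levelled off.

Question 2. Why can this student go ahead now?

Answer. Her cells grow on glucose, so they need none of these three enzymes. Inactivating edits are not lethal, and there is no delayed loss to wait for. Further passaging would add little to her inventory.

Question 3. How should she calculate and describe the result?

Answer. She should count reads containing both the substitution and its silent edits, apply one detection threshold, such as ten reads, and divide the number of substitutions passing by the number designed. This measures library coverage, as she intended. It does not show which enzymes still function.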